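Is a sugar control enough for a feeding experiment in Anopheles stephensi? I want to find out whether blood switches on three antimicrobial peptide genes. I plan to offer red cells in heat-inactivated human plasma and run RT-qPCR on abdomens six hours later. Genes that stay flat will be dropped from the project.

You also need an unheated meal. In Aedes albopictus, heating the plasma changes hundreds of host genes at six hours, possibly by destroying complement. Anopheles need not behave alike, but a flat result from your design would leave the response to unheated blood untested.

Split one untreated plasma batch, heat half at 56°C for 30 minutes, and combine each half with an equal volume of the same washed cells. Feed both meals and sugar to one cohort, and compare the meals directly. Keep all three genes until you have seen the unheated result.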